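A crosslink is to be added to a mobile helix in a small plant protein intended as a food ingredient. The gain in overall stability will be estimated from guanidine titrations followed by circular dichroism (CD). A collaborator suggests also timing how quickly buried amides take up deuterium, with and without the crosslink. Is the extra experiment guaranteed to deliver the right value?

**What can go wrong:** With CD alone, any conflict with core protection goes unseen. In insulin glargine with a diselenide holding a labile helix, a two-state fit forecasts about fivefold slower exchange, while the slowest core amide is scarcely affected. Whether your plant protein behaves similarly is unknown.

**What the extra work provides:** It will reveal a substantial disagreement, but it does not guarantee the right value. Exchange has not been shown to be the more accurate method.

**Procedure:** Choose one buffer, pH and temperature for both techniques and both proteins, keeping self-association low. Fit the CD curves for ΔΔG, crosslinked minus parent. Follow the most protected amides by NMR in D2O and fit their decay rates. Divide the parent's rate by the crosslinked protein's rate, and compare this ratio with exp(ΔΔG/RT).

**Action:** Accept the CD estimate when the two match within error. When the ratio is far lower, list both the CD value and RT ln(ratio), and withhold the term "global gain" from each.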